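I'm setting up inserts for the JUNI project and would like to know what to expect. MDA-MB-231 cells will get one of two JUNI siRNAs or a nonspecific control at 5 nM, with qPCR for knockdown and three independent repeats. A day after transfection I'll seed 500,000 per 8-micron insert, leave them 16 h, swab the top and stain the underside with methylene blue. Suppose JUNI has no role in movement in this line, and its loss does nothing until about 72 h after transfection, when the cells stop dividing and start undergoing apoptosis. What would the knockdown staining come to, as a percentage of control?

Follow one knockdown cell through the schedule. During the first day it takes up siRNA and its JUNI RNA falls, but on your supposition it carries on normally. At 24 h it is detached, counted and dropped onto the membrane. It reattaches over the next few hours, then crawls through a pore and spreads underneath. It is fixed at about 40 h, with its movement machinery intact.

The main risk is that arrest or death could leave fewer stained cells and imitate a migration defect. That would require the trouble to begin roughly 32 h earlier than you specify, which ordinary variation in timing won't produce. Any division on the membrane happens equally in both arms. The cell also experiences transfection stress and considerable crowding at 500,000 per insert, but its control counterpart gets the same treatment, and 5 nM is a mild dose. Crowding could compress a real difference, but there is none here to compress.

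Expect about 100% of control for both siRNAs, within normal scatter, even with strong knockdown by qPCR. The cells are stained well before losing JUNI starts to matter.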